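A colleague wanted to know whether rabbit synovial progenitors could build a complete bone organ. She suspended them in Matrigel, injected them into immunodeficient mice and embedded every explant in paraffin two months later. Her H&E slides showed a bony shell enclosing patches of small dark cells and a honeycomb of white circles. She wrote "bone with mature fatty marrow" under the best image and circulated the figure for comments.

The caption goes beyond the evidence, especially in the word "fatty." An adipocyte emptied by solvents and a pocket of unresorbed Matrigel can leave the same white circle, and two months does not guarantee that the gel has gone.

She should recut her blocks and look for perilipin-positive rims. Oil Red O would be meaningless on those blocks because their lipid has been extracted, so it needs frozen tissue from another harvest. Each stain requires a fatty control handled just like the explants. Rims backed by lipid staining would establish adipocytes. Two negatives with working controls would indicate non-adipocytic spaces, with residual gel a likely but unproven explanation.

The dark cells could be a reaction to the implant. She should compare them with mouse femoral marrow, seeking megakaryocytes, developing red and white cells, and blood-filled sinusoids, then test fresh explants for hematopoietic progenitors by flow cytometry.

For now, her caption should read "bone with cellular cavities and clear vacuolar spaces of undetermined identity."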